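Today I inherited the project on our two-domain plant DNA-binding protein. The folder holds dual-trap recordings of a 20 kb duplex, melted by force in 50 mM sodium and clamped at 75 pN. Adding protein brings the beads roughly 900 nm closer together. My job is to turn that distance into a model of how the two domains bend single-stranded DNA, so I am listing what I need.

A force-melted duplex usually still contains two strands, one taut and one largely peeled and slack. If our protein ties them together, each will bear only 37.5 pN, and elastic recoil will look like bending.

I need the size of that recoil first. Extension per nucleotide is x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until I have my own bare-strand fit, I will use L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. Then x(75) − x(37.5) is just under 0.05 nm/nt, or roughly 950 nm over this tether. That could cover our entire signal. The match does not prove bridging, but I cannot assign this distance to bends.

I will therefore build a construct nicked twice on one strand, overstretch it to release the intervening segment and verify its bare elasticity. Then I will repeat the binding at 75 pN in the same buffer, checking that occupancy is comparable. My bending model must wait for those data and for lower forces, where tension suppresses compaction less.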